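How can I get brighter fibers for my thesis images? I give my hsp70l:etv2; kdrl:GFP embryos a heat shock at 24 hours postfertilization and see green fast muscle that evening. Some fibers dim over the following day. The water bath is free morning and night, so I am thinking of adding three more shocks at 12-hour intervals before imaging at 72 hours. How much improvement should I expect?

Etv2 normally peaks during specification and then falls, and repeatedly restoring it can wipe out the response to the first pulse. Expect essentially no ectopic GFP with your plan, along with weaker native vessel signal and cardiac edema. Keep the single shock.

Fast muscle responds at about 22 to 30 hours, so your additions come too late to recruit fibers. The induced transcript also lingers beyond 12 hours, making your schedule close to sustained exposure. Those dimming fibers may be reverting or dying. Follow them individually, stain some embryos for apoptosis, and image others after longer recovery.

The evidence on repetition is qualitative and limited to ubiquitous expression at that spacing. To check your line, split a clutch into one, two and four shocks, all starting at 24 hours and imaged at 72. Give transgene-negative siblings the same heating, and score vessels and health too.

Don't carry this over as a rule for human cultures. They can convert under days of steady ETV2, so try that as well, with and without a washout.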